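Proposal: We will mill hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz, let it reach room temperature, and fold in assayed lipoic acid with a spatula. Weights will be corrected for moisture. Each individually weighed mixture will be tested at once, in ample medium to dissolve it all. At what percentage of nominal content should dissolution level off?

Review: Water in the cyclodextrin is the usual worry, but your weighing allows for it.

Trusting nominal content near a mill gives me more pause, because routine checks can share a blind spot. In yeast, three apparent signs of a weak wall can all come from retained glycerol. Similarly, calorimetry, diffraction and infrared spectra can all suggest complexation when co-milling has cost about 40% of the lipoic acid, making complete dissolution resemble a 60% plateau.

That loss requires the drug to be in the mill, where impacts probably heat and shear it. Yours is added afterwards, by hand, to cool powder. Expect a plateau near 100%, and calculate the percentages from the mass of lipoic acid weighed in, as planned.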